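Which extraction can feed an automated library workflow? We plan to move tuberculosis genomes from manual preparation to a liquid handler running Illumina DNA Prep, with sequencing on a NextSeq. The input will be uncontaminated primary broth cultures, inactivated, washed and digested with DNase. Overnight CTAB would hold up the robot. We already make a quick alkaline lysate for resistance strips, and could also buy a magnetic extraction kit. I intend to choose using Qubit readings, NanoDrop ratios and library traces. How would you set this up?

The usual approach is to rule out alkaline lysis, because tagmentation needs double-stranded DNA, and pick the extract with the best readings. That discards a working method and trusts unreliable guides. NucleoMag Pathogen extracts give high yields, amplify and pass library checks, yet map poorly. Extracts made with Xpert buffer and heat fail library preparation even at high yield. Meanwhile, DNA with a low A260/230 often sequences well after beads.

Assuming your strip reagent is GenoLyse, use it. Once cleaned up, it gives roughly 80% mapped reads, similar to CTAB. How far it denatures DNA isn't established, so this doesn't show that denatured DNA can be tagmented.

Keep all these steps, as it isn't known which are dispensable.

1. Collect the inactivated, washed, DNase-treated cells from 5 mL of culture.
2. Lyse as the kit directs, but give 10 minutes at 95°C. Leave the lysate with its pellet until you precipitate.
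3. Centrifuge for 10 minutes at 21,000 × g.
4. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol.
5. Chill for an hour at −20°C, then centrifuge for 10 minutes at 4°C.
6. Rinse with 70% ethanol, dry, and take up in 20 µL of water.
7. Purify with an equal volume of AMPure XP beads.
8. Run Illumina DNA Prep with 10 PCR cycles.

There is little evidence behind these comparisons, and performance on individual low-yield cultures isn't established. So divide a few cultures, including a weak one, between this route and CTAB. Test the extracts by PCR for a 615 bp pncA fragment, and troubleshoot or change method if it is absent. If it is present, put both sets through your own robot and sequencer. Compare the percentage mapped and the mean depth divided by the read count. Commit to GenoLyse only if it matches or beats CTAB on both.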